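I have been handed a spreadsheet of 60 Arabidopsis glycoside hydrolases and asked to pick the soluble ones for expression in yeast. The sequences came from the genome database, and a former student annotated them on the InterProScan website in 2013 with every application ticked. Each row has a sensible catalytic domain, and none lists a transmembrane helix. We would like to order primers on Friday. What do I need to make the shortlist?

My first instinct is to keep every row without a helix. But Arabidopsis proteins are mostly in UniProt, wherever we downloaded ours. Around 2013, that website could silently drop transmembrane predictions for exact UniProt matches, reportedly over licensing, and changing one residue brought them back. It probably served stored matches, so neither ticked boxes nor good domains tell me TMHMM ran. For now, all 60 are undetermined.

The main job, then, is to put the original sequences through TMHMM directly, along with SignalP, whose blanks I also distrust. I can keep the domain calls.

Next I will compare both ends with homologs and transcripts, since a truncated model can lack its anchor. Any N-terminal helix needs reading against SignalP, because it might be a signal peptide. Only complete proteins that were actually tested and show no anchor make my shortlist.

Evidence for the omission is thin, and versions may differ. Before relying on the website again, I will submit a known UniProt membrane protein with and without one substitution. Helices only in the edited copy would confirm the problem.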